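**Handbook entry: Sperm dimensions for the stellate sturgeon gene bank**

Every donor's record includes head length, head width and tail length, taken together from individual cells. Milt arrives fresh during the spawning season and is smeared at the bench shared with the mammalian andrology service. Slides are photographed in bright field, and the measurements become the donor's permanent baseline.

1. Select Spermac. In Russian sturgeon, Diff-Quik swells heads despite fixation, plain eosin swells them too, and shortening either treatment sacrifices visibility.
2. Fix for 5 minutes and air-dry at 37 °C for 15 minutes to secure the cells.
3. Apply A, B and C for 1 minute each to reveal heads and tails together. Wash after each to clear excess dye.
4. Compare head shape and width with unstained cells before recording anything, because the procedure rests on limited experience with Russian sturgeon alone.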